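Dear student,

Greasy substances sometimes do less as you supply more. When soap-like compounds bind bacterial surface lipids, they release a dye whose glow reports the binding. Raise the dose far enough and the glow declines, probably because clusters of compound and lipid capture the dye.

A hydrophobic antibiotic peptide can likewise keep a ring of agar free of bacteria at low loading, yet leave no ring at high loading. That remains unexplained, so the two share a pattern and not necessarily a mechanism.

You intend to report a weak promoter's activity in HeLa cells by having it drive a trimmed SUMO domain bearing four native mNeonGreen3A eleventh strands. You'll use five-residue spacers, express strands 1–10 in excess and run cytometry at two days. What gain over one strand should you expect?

Even at low expression, repetition loads hydrophobic residues heavily into one spot, where they may hide each other. Copies are your loading, and completed fluorescent proteins your ring. For this particular strand, expect only about 1.3 times the single-copy signal, probably because the repeats stick together. An active promoter might still look silent.

Those other assays can be rescued by dilution, but your repeats travel together and need editing. End each at residue 13, shedding the dispensable aspartate and two methionines. Then try adding back one or two terminal aspartates, with either phenylalanine or tyrosine at position 12. Compare the candidates with the native design as full arrays, and put the brightest behind your promoter.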